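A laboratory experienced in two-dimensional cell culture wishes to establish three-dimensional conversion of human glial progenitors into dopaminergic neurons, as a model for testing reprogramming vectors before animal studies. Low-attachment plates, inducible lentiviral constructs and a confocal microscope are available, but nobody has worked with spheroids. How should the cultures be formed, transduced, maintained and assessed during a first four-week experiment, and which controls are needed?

I would make one spheroid per well and transduce during aggregation, because virus penetrates formed spheroids poorly.

- Mix 50,000 progenitors with virus in 100 µl of glial medium per round-bottom, low-attachment well, then spin at 100 g for three minutes. Start with ASCL1, LMX1A, NURR1 and REST knockdown at an MOI of 1 to 2 each, plus rtTA if needed.
- Top up to 200 µl the next day. Once spheroids are compact, around day 3, add 2 µg/ml doxycycline and switch to Neurobasal with B27, 2 ng/ml GDNF, 10 ng/ml NT-3 and 0.5 mM db-cAMP. Omit CHIR99021, SMAD inhibitors and valproate, since this cocktail, especially CHIR, can lower TH yield from glial progenitors. That may differ in 3D, so give a few spheroids the cocktail to check.
- Change half the medium every two days with fresh doxycycline, moving to maturation medium with BDNF, GDNF and cAMP after two weeks.
- Collect at induction and weeks 2 and 4, allowing six spheroids per condition for imaging and three pools for qPCR.
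- Count TH/MAP2 double-positive cells in 20 µm cryosections, since uncleared spheroids image poorly. Also stain for GFAP, PDGFRA, Ki67 and cleaved caspase-3, expecting some dividing glia, and measure TH, DDC and SLC6A3 transcripts.

Include untransduced cells in conversion medium, transduced cells without doxycycline, a reporter-only vector and a parallel 2D conversion. The baseline sample reveals any pre-existing neurons.

If cores die, drop to 20,000 cells, and if aggregation fails, transduce in 2D first. Use wide-bore tips for transfers and fill the outer wells with PBS.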